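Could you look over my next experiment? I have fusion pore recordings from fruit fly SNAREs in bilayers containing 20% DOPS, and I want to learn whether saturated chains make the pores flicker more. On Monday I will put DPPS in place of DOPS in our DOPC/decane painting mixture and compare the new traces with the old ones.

You could wrongly conclude that saturation does nothing, because DPPS dissolves poorly in decane and may scarcely reach the membrane. DOPS cannot reproduce its packing.

Instead, add 1 µL of t-SNARE liposomes to 5 µL of lipids suspended in water at 30 mM. Dry this on the aperture under vacuum for an hour. Fill the cup with buffer, press its top to unblock the hole, fill the opposite chamber and brush on pure decane. Remake your DOPS controls identically, checking first that the fly proteins still form pores after drying.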